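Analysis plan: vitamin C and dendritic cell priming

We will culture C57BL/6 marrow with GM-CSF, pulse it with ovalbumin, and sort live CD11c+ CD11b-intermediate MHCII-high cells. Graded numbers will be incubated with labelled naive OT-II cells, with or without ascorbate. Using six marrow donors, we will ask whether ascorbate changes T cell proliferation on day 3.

Splitting DCs by CD115 and CX3CR1 matters in FLT3L marrow cultures, where about half of the MHCII-high cDC2 gate can be precursors with high antigen uptake and weak priming. Our cultures use GM-CSF, and their CD11c+ CD11b-intermediate MHCII-high gate consists almost entirely of mature DCs, so we will sort it as planned.

We will calculate the percentage of T cells that divided at each DC dose, average replicate wells, and pair conditions within each donor. We will report the mean ascorbate effect with its 95% confidence interval.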